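Block a neuron's N-type calcium channels, and more calcium can enter its dendrites. Those channels normally switch on potassium channels that end each electrical spike. Without that brake, the spike lengthens and other routes admit extra calcium. What a blocker does to a signal, then, need not measure what its target directly supplies.

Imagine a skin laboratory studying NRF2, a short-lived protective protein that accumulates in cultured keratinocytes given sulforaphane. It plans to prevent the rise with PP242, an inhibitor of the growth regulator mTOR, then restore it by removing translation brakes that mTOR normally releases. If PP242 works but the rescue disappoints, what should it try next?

The whole project hangs on equating one drug with one protein. Wherever a treatment reaches the readout by a second route, that equation misleads. Here NRF2 is the calcium signal, and a hidden route could inflate mTOR's role, sending researchers through months of futile rescues. Neuroscientists can disable the known potassium channel first, but no second route has been identified here.

The next experiment should therefore question the target. In HEK293T cells, PP242 can stop NRF2 accumulating when Torin1, rapamycin and starvation cannot. Its action is probably off-target, however naturally a short-lived protein seems to need mTOR. Results differ among labs, and keratinocytes need their own test. Compare those four treatments with solvent, with and without four hours of sulforaphane. Dose PP242 and Torin1 to suppress phosphorylation of mTOR's substrates S6K and 4E-BP1 equally, and resume the rescue work only if both prevent the rise.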